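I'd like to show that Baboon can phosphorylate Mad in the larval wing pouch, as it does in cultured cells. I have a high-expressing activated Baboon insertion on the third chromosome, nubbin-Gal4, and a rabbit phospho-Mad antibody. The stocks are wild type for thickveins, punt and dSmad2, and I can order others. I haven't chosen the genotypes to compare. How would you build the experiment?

Start with what stays fixed when your receptor goes up, namely everything it shares with related receptors. An abundant competitor can claim so much of a common resource that an existing process falters. Chemists meet this when a base, added to help a coupling along, reacts with the intermediate meant for their amine and cuts the yield.

Your common resource is the type II receptor Punt, which Thickveins uses to build the normal phospho-Mad gradient. Excess Baboon probably sequesters it. You also need a fact that no analogy would supply: in the pouch, dSmad2 is Baboon's preferred substrate and blocks its phosphorylation of Mad. Baboon alone will therefore lower the staining, and seem to contradict the culture result.

Choose genotypes that distinguish what the transgene takes from the BMP pathway from what it produces itself. For the first, compare driver alone, Baboon, Punt, and Baboon plus Punt. Expect Punt alone to give no ectopic signal, and the pair to stain the whole expression domain. That fits titration, although it could also reflect a more active Baboon.

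For direct output, compare dSmad2 RNAi with and without Baboon. Avoid missense alleles, whose protein may still compete. The knockdown alone leaves the pattern normal, while the combination gives strong staining across the pouch. Finally, add Thickveins RNAi to that combination, since signal that persists is your best evidence for direct phosphorylation.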